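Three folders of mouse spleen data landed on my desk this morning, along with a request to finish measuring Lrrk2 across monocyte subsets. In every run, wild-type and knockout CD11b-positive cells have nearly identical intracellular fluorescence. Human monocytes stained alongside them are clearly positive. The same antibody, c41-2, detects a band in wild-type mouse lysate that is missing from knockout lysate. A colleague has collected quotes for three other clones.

I will hold off on those quotes. The blot shows that the antibody can recognize mouse Lrrk2, and the human tubes suggest that the staining works. Too little antigen would explain everything, since cultured macrophages from people contain about five times as much as those from mice.

The money is better spent on BAC transgenics, stock 012466 from JAX. They make extra unmutated mouse Lrrk2 under the gene's own promoter, giving macrophages something like human levels. Ideally, they would have arrived with the knockouts.

I will run transgenics, knockouts and a few nontransgenic littermates together through an antibody titration. If the transgenics shift and the littermates stay put, I have a detection limit. If even the transgenics stay put, I will revisit fixation, permeabilization and the conjugate. That check matters because the supporting evidence is narrow.

Once I have separation, each subset's value will be its transgenic median minus its knockout median, explicitly labeled as overexpression. The old runs do not establish absence, and for native levels I will blot sorted cells.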